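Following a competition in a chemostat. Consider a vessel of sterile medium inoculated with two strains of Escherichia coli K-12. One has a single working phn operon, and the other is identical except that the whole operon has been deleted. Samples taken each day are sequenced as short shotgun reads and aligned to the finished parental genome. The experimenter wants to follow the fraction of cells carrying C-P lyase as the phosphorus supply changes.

Most people would first divide phnJ coverage by the coverage of single-copy genes, and here that is correct.

The same shortcut can fail in seawater or soil, where short pieces of unknown proteins may pass for the marker and overwhelm a small true signal. Such samples call for several required subunits that agree in quantity, taxonomic origin and trend. This vessel holds just one known genetic background, in which the operon is the only source of phnJ reads. One gene therefore suffices.

Trim the reads and retain confident nucleotide alignments. Divide the phnJ read count by the gene's length. Do likewise for several single-copy genes present in both strains, and average their values. Genes near the operon are the best choice, because growing cells contain more copies of DNA close to the replication origin. Divide the phnJ value by this average to obtain the carrier fraction.

Plot that fraction against time, with intervals reflecting counting error. A sustained rise can be read directly as the carrier strain gaining on its competitor.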